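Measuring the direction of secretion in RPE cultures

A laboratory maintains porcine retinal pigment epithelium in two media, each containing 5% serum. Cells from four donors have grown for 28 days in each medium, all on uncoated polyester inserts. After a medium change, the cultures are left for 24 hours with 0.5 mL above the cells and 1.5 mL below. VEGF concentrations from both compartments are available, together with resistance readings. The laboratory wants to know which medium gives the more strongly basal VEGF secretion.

The basal:apical VEGF ratio answers this question. That ratio can mislead when collections of a few hours are used to rank cell polarity across coatings, because polarized cells on a coated surface may give flat or reversed readings. Such comparisons call for quantified localization of a membrane marker such as BEST1. Here every insert is uncoated, so no applied coating can favor one group. The collection also spans a full day, and secretion is the property of interest. The ordinary calculation can go ahead.

1. Confirm that each reading lies within the assay's standard curve, and correct for any dilution. Subtract the background measured in the corresponding unused medium.
2. Convert concentrations to amounts. With concentrations in pg/mL, multiply the apical value by 0.5 mL and the basal value by 1.5 mL. This step matters most, since equal concentrations in these chambers mean that three times as much VEGF is present below the cells.
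3. Calculate the ratio for each insert as (basal concentration × 1.5) ÷ (apical concentration × 0.5). A value above one indicates that more VEGF has accumulated basally.
4. Read the resistance values alongside the ratios, since a damaged monolayer lets the compartments mix. Treat resistance as a continuous measure, because ordinary porcine cultures vary widely.
5. Average replicate inserts within each donor and medium, and then compare the media donor by donor. Working with logarithms of the ratios gives a doubling and a halving equal weight.
6. Report the mean difference and its uncertainty, along with the amounts on each side. These amounts show whether a higher ratio reflects more basal VEGF or less apical VEGF.

The medium with the consistently higher ratio supports more strongly basal secretion. If the difference is lost in donor variation, report that the data do not separate the two.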